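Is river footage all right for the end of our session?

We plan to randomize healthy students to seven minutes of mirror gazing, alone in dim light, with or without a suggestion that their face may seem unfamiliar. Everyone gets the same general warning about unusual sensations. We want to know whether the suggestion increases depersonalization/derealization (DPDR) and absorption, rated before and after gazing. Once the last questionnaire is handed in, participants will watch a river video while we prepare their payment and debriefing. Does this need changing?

Keep the video, and analyze the experiment as an ordinary comparison of two groups.

Nature footage causes trouble when it serves as the control for mirror gazing. Watched alone in a dim room, it raises DPDR in people with average or high trait dissociation and raises absorption across the trait range. The control then climbs along with the induction, which can hide the induction's effect. In that design, a factual article is the better choice, because reading produces no detectable DPDR increase.

Your video starts after the last questionnaire is handed in, so it cannot affect any score you analyze. Your control is mirror gazing without the suggestion, which is exactly what a question about the suggestion requires.

I would run it this way:

1. If you want to describe or adjust for trait dissociation, measure it on an earlier day, so that the session cannot influence the answers.
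2. Assign participants at random. Keep the room, mirror distance, lighting, duration and general warning identical, so that only the suggestion differs.
3. Take separate baseline ratings of DPDR and absorption, then deliver the assigned instructions.
4. Run the seven minutes of gazing and repeat both ratings straight away.
5. Collect the forms, play the video, and then debrief and pay people, checking as usual that they feel well before they leave.
6. For each outcome, subtract the baseline from the final rating. Compare the mean change between groups and report the difference with its confidence interval.

A larger rise in the suggestion group means that the suggestion adds to whatever happens during mirror gazing alone. That answers your question without a reading arm or any correction for the footage. Go ahead with the session as you have planned it.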